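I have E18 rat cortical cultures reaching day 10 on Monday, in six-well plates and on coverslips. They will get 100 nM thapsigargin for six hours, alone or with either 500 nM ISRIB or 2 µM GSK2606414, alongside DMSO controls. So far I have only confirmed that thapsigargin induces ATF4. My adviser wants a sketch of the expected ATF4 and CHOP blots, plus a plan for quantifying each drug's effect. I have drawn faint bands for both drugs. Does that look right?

Redraw the ISRIB lane with nearly full ATF4 and maintained CHOP. Keep the weaker bands for GSK2606414, which inhibits PERK. ISRIB blocks ATF4 in HEK293 cells and in your cultures' non-neuronal cells, but cortical neurons can retain it while recovering some translation. The reason is unknown, and not every lab sees this, so test the prediction as follows.

1. Run your blots with identically treated HEK293 cells to confirm that the ISRIB is good.
2. Stain coverslips for ATF4 and MAP2 at 6 and 24 hours. Score background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells, since lysates blend them.
3. On other coverslips, after five hours of treatment, give 50 µM homopropargylglycine in methionine-free medium for 30 minutes. Detect it in neurons by click chemistry, with cycloheximide defining background.
4. For every readout, calculate the fraction reversed as (thapsigargin − thapsigargin with drug)/(thapsigargin − DMSO).

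Expect both drugs to restore translation partly, but only PERK inhibition to reverse neuronal ATF4 strongly. The blots alone would miss ISRIB's effect.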